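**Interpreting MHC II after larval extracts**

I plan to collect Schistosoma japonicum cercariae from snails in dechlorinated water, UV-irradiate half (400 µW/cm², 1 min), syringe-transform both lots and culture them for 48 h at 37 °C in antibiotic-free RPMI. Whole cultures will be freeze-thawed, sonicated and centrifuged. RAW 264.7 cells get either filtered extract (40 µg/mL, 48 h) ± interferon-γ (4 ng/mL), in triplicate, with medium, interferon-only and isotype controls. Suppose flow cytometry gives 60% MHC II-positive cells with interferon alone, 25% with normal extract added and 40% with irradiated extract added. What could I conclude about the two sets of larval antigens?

The step I would look at hardest is the 48 h culture. Cercariae shed from snails carry bacteria, dechlorinated water does nothing to restrain them, and antibiotic-free RPMI at 37 °C lets them multiply enormously. Because you extract whole cultures, freeze-thawing and sonication will release bacterial contents along with the larval ones. Filtration removes intact bacteria but passes endotoxin, lipoproteins and DNA.

Would there be enough to matter? RAW 264.7 cells respond to endotoxin at around a nanogram per millilitre or less, and prolonged exposure can suppress interferon-γ induction of MHC II. That concentration is only one part in 40,000 of your extract dose, which a contaminated culture could easily exceed.

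Nor can you assume that contamination cancels between the lots. Your UV dose is 24 mJ/cm², enough at germicidal wavelengths to reduce many bacteria by orders of magnitude. The irradiated culture therefore starts with fewer live bacteria and may finish with less bacterial material, although survivors could catch up. This alone could give strong suppression with normal extract and weaker suppression with irradiated extract. None of your controls would reveal it.

You could conclude that both preparations reduce the MHC II-positive fraction, the irradiated one less so, but you could not attribute either the suppression or the difference to larval antigens. Bacterial products are likely to contribute. I would remake the extracts from thoroughly washed larvae cultured with antibiotics, plate the cultures to check sterility, and wash the larvae again before lysis. Measure endotoxin in each extract, and carry larva-free shedding water, with and without UV, through the same procedure. Polymyxin B is a useful additional check, though it misses other bacterial stimuli. A difference that persists between clean extracts, at comparable macrophage viability, would support an effect of irradiation on the larval material.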